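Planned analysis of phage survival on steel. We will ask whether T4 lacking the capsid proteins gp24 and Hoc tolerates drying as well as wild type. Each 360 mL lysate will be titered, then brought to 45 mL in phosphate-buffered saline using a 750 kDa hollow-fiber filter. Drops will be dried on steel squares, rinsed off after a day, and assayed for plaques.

Survival calculated from lysate titers would blame drying for preparation losses, since hollow-fiber exchange costs this T4 mutant more infectivity than wild type.

We will therefore pilot both strains, including unprocessed and buffer-diluted controls, and report recovery as the ratio of output to input plaque-forming units, each calculated as titer × volume. Size exclusion, which delivers infectious phage without any assurance of higher yield, will run in parallel. We will adopt the route with better measured recovery and calculate survival against each finished stock's titer on the day of drying.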